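Red specks dot a yeast cell where a single ring should outline its digestive compartment. The compartment looks shattered, but the dye may simply be on its way. For unknown reasons, a trip of half an hour in growing cells takes hours as growth ceases.

A bacterial suspension that stays cloudy can deceive in the same manner. Some altered versions of a cell-bursting enzyme begin clearing it only after a long pause, and are scored as dead in an assay timed for the original. Both errors come from giving a laggard the front-runner's allowance.

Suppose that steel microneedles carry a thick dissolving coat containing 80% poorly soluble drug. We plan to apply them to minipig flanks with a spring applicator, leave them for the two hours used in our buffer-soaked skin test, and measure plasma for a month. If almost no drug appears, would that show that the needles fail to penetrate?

| Part | Yeast | Enzyme | Patch |
|---|---|---|---|
| Source of timing | Growing cells | Original enzyme | Soaked skin |
| Potentially slow step | Dye transport | Onset of bursting | Coat release in living skin |
| Hasty verdict | Fragmented | Inactive | Not inserted |

Well-inserted needles could come out still coated, so empty plasma would not prove poor penetration.

Dissolving tips rich in poorly soluble drug can need days in living minipigs despite needing only hours in excised skin, possibly because water is limited. A coating may release faster, so the same delay is only suspected here.

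Settle wear time in live minipigs by comparing the planned two hours with 24, 48 and a longer period. Image insertion, inspect and assay the used needles, and follow plasma after removal. If time is the obstacle, coating should dwindle and exposure rise with longer wear. Choose the shortest tolerated period at which the coat is gone, residue is steady and exposure persists.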